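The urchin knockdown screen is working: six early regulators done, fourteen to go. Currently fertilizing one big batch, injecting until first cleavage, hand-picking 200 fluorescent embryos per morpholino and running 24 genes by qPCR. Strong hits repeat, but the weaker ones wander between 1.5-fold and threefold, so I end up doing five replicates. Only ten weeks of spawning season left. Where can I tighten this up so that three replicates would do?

My best bet is staging noise, since early transcripts change steeply and a slight delay can mimic a twofold effect. Fertilize small lots at staggered times, inject each within 10 to 15 minutes, and give each its own control morpholino group. Hold them at one temperature and harvest at matched times after fertilization, checking the stage. If β-catenin is on your list, inject that morpholino before fertilization, since protein made in the first 20 minutes or so can mask skeletogenic targets. Other maternal mRNAs may differ, so compare both timings if their hits wander.

Next, narrow the dose by picking only normally cleaving embryos within a consistent fluorescence range. Between 50 and 100 uniform embryos should cover 24 genes.

Normalize to three stable reference genes, keep pairs on one plate, and analyze paired ΔΔCt values across three females. Your spread is only one cycle, so test this on one known weak hit first. True 1.5-fold effects may remain borderline, so freeze spare lysates and settle those after the season.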